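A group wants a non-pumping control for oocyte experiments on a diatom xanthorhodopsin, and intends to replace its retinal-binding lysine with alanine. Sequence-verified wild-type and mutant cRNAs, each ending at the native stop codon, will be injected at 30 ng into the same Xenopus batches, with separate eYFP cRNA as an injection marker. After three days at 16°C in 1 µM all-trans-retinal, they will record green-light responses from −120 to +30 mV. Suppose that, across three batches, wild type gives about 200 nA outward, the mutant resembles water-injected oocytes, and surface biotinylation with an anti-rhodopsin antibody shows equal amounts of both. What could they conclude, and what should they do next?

The lysine forms the Schiff base with retinal, and that protonated linkage is central to the pumping cycle. Alanine cannot form it, so a loss of photocurrent is the expected result. What matters is whether the mutant could be silent for some other reason that would make it a poor control.

Could it simply be absent from the membrane? Opsins without a chromophore can fold or traffic badly, and eYFP from a separate cRNA shows only that the injection worked. However, the biotinylation measures the rhodopsin itself and finds equal surface amounts. Contamination by intracellular protein is conceivable in any such assay, but nothing here suggests it. Both constructs also end at the native stop codon, so there is no fusion partner to complicate the comparison.

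Might the conditions have concealed activity? Wild type gives about 200 nA in the same batches, with the same retinal and illumination, so inadequate chromophore supply, unsuitable light and poor oocytes are not credible explanations. Three batches make a chance failure unlikely, and sequencing excludes an unintended second mutation. An outward pump should be easiest to see toward the positive end of the voltage range, which they have covered.

Could free retinal rescue the mutant? Some lysine mutants regain function when given a retinal Schiff base made with a small alkylamine, but these oocytes receive plain retinal, and their resemblance to water-injected cells argues directly against meaningful rescue.

There are limits to the interpretation. Equal surface abundance does not prove identical folding, and these recordings alone do not identify the transported ion. Neither point needs settling for a control whose job is to put the same amount of protein in the membrane without generating a photocurrent.

They could conclude that the substitution abolishes detectable green-light-driven pumping under these conditions while preserving surface expression, and that the wild-type current depends on functional rhodopsin. They should adopt the mutant as their non-pumping control and move on to the planned experiments.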